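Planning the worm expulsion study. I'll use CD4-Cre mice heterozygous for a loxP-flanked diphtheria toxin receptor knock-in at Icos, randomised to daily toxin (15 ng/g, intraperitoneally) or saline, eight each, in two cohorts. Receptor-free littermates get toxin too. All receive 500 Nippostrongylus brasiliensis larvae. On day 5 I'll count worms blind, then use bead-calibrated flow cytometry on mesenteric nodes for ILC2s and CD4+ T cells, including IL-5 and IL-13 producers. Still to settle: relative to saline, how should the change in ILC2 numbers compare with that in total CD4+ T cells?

I first need to work out who keeps the receptor. CD4-Cre acts in double-positive thymocytes, deleting the floxed receptor from essentially all conventional T cells. ILC2s don't pass through that stage, so they keep it and express it from Icos.

Could activated, ICOS-high T cells die anyway? Only those that escaped deletion would, probably a few percent at most, which would barely move the total.

Could the toxin fall short? A 20 g mouse receives 300 ng daily, roughly 5 pmol or three trillion molecules, against perhaps a million target cells. Killing takes a day or two, daily dosing catches replacements, and neutralising antibodies take longer than five days to matter.

Losing ILC2s could also reduce T cell help for the type 2 response. However, IL-5 and IL-13 producers are probably only a few percent of CD4+ cells on day 5, so even halving them would hardly register in the total.

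I therefore expect ILC2 numbers to fall substantially relative to saline, roughly severalfold, while total CD4+ T cells change little. Cytokine-producing T cells may fall as a downstream effect, and worm burdens should be higher. Toxin-treated receptor-free littermates should resemble the saline group.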